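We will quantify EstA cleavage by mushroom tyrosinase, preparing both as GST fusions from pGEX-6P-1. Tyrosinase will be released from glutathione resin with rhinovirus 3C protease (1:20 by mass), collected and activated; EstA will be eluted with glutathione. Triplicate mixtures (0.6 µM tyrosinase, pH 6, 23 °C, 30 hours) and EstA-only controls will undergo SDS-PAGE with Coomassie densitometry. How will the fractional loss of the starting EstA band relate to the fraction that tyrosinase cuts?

Let's start with what the gel measures. The starting band is intact GST-EstA, and anything that changes its size counts as loss. Because we elute EstA with glutathione, it keeps both its tag and the pGEX-6P-1 linker, which contains a 3C cleavage site. We then add tyrosinase that we released with 3C protease.

How much protease could come along? At 0.6 µM, tyrosinase is roughly 40 µg/mL, so full carryover gives roughly 2 µg/mL of 3C. That is a working concentration for tag removal. Although pH 6 is below its optimum, 30 hours at 23 °C is generous, and we can't assume that activation kills it. A GST-tagged protease would mostly stay on the resin, but even slight leakage could matter over that time. Leftover GST itself cuts nothing.

Now suppose tyrosinase has no cutting activity at all. We would still see the fusion band fade, with products appearing at about 26 kDa and at the size of free EstA. The EstA-only controls would stay intact because they never receive 3C, so the result would look convincingly dependent on tyrosinase. Active tyrosinase could also remove monomer by oxidising tyrosines and cross-linking the protein. That is probably the smaller effect, and it would show as smearing or material near the wells.

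So we should expect band loss to overestimate the fraction that tyrosinase cuts, and it could be nearly complete even if that fraction is zero. We should remove the 3C, for example by size exclusion, and use EstA that is already tag-free or lacks the site. We should also run a mock preparation from resin without tyrosinase, given the same 3C and activation treatment, alongside a 3C-only reaction. We can credit tyrosinase only with loss beyond those controls that is matched by distinct fragments, ideally with the cut mapped by mass spectrometry.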